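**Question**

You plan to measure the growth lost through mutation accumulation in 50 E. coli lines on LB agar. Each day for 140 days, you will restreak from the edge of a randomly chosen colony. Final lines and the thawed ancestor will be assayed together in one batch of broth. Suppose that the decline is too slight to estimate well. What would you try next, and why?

**Model answer**

Variation between assay batches is the usual suspect, but the lines and ancestor are measured side by side.

More telling is that each transfer discards everything outside one region. A step that keeps only part of a sample can throw away the very thing being sought. Spinning dye-loaded membrane vesicles to clean them, for example, can make a working carrier seem inert, probably because the vesicles themselves are lost.

Here the discarded material is the colony's interior. The advancing edge probably favors fast growers, leaving slow mutants behind. Edge picking thus understates the decline, and makes mutations look more harmless than they are. Adding lines would only estimate the biased value more precisely.

Sampling position is a form of selection, and moving to the center would merely exchange it for another, producing slower, more stress-tolerant lines. I would restart from the ancestor and, every 24 hours, lift the whole colony nearest a premarked spot. I would vortex it in 1 mL of sterile phosphate-buffered saline until fully dispersed and streak at once, giving every viable cell an equal chance of founding the next colony.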